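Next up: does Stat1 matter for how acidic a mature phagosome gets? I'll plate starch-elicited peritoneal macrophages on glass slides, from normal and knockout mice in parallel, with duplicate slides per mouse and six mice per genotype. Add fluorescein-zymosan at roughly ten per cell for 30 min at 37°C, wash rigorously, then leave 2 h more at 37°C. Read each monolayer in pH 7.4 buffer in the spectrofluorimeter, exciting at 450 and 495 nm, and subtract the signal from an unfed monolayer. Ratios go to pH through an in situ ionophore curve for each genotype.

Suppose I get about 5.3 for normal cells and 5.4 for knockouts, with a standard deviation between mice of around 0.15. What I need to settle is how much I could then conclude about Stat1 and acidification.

Fluorescein's 495/450 excitation ratio rises with pH largely independently of dye amount, so modest differences in uptake cancel, and separate curves cover any genotype effect on the dye. The fluorimeter averages the whole monolayer, so could uningested particles sitting at pH 7.4 be masking a difference? They would need to supply much of the signal. After rigorous washing and a 2 h chase few should remain, and since fluorescein is much brighter at 7.4, a sizeable outside population wouldn't leave readings as low as 5.3. I can take these values as phagosomal.

With duplicates averaged and six mice per genotype, the 0.1 difference has a standard error of about 0.087, giving p near 0.28 and a 95% interval of roughly −0.1 to +0.3 units.

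I could conclude that Stat1 isn't required for substantial acidification of mature zymosan phagosomes in these macrophages. Knockouts reach about the normal pH, and a defect larger than about 0.3 units is unlikely, though a smaller one remains possible. I'll report the difference with its interval for this time point.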